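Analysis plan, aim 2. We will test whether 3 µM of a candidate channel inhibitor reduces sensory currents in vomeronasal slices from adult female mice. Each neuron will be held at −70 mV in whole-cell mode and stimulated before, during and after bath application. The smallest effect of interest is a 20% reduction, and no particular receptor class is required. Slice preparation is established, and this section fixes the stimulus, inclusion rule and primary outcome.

We will screen apical neurons with 10 nM 17β-estradiol 3,17-disulfate (E1050) and include those with repeatable responses, accepting that most will be silent. The planning amplitude is 500 pA, making the target effect about 100 pA. Urine at 1:100 would supply more responders, but its 2–4 pA currents would leave that effect comparable to noise. The outcome is 1 − I(drug)/I(control) within each cell, with matched vehicle and recovery on washout. Because evidence for the large amplitude is limited, pilot recordings will verify it in our mice.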